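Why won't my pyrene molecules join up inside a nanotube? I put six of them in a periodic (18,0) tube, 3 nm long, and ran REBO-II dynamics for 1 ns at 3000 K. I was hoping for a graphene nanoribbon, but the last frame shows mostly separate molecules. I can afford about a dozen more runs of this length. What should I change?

Bound hydrogen is blocking fusion, and extra heat would destabilize your tube. Weaken C–H slightly: in its attractive term, B·exp(−βr), raise β from 1.4344 to 1.54 Å⁻¹, lowering the bond energy from 4.53 to about 3.8 eV. Resist going much further, because hydrogen also caps the ribbon's edges, and bare carbon tends to curl into cages or inner tubes.

Leave freed hydrogen in the cell and spend eight runs on β = 1.50–1.57. Pick a flat, hexagon-rich product retaining roughly 0.3 bound hydrogens per guest carbon, then confirm it with fresh packings.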